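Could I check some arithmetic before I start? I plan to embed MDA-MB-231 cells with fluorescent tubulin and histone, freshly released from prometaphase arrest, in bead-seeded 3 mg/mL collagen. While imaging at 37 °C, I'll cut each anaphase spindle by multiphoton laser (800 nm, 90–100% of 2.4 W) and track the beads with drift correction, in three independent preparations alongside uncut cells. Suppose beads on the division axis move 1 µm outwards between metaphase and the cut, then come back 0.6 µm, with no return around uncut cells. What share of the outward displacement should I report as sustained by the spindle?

The calculation compares the displacement lost after cutting with the displacement present just before it: 0.6 µm divided by 1 µm. The absence of return around uncut cells shows that ordinary progress through division does not explain the reversal. The remaining question is whether the recoil belongs to the spindle.

The laser could kill the cell or damage its cortex, releasing the matrix regardless of the spindle, and uncut cells do not control for this. The nominal power is high, but much is lost in the optics, and multiphoton absorption is concentrated at the focus. A brief cut in the spindle midzone should lie several micrometres from the polar cortex and the collagen. To explain much of the recoil, injury would have to spread far enough to deflate or deform the cell, which should usually be visible as a persistent bubble, abrupt blebbing, loss of soluble tubulin fluorescence or failed furrowing. In cells that stay intact and continue furrowing, spindle severing is the likelier cause. An identical exposure in the cytoplasm beside the spindle would test for subtler damage.

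Collagen also creeps and can retain deformation after unloading, so recoil may understate how much displacement the spindle originally produced. This matters less for the question asked, because permanently set deformation no longer needs the spindle to sustain it. The return should, however, be read once it has levelled off, before much further furrowing adds outward movement.

The share to report is therefore about 60%, described as the fraction of the metaphase-to-cut outward displacement that reversed on severing the spindle in intact cells. It is a share of displacement and should not be presented as a share of force. The remaining 0.4 µm could reflect cytokinetic pushing, surviving microtubules or retained collagen deformation, which this measurement does not separate.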